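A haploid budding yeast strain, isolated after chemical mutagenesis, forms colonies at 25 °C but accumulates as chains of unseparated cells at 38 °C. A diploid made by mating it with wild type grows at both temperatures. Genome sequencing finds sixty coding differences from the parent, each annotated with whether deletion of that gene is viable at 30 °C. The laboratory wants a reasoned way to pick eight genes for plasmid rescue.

The deletion annotations describe life at 30 °C, whereas this strain fails at 38 °C. The selection rule follows from that gap.

Let A(T) be the activity a gene supplies at temperature T, and let R(T) be the activity the cell requires. Growth needs A(T) ≥ R(T). The causal gene therefore satisfies A(25) ≥ R(25) and A(38) < R(38).

The inequality can reverse because supply falls, as when a mutant protein unfolds. It can also reverse because demand rises. For a null, A is always zero, and both conditions hold whenever R(25) = 0 and R(38) > 0. A viable deletion establishes only that R(30) = 0, which leaves R(38) unknown. Keeping only missense changes in essential genes thus discards a valid solution.

Under either solution, the process that fails should reflect the gene's function. This gives a procedure that serves both.

1. Stain DNA, tubulin, actin and septa at both temperatures to distinguish failed cytokinesis from failed separation.
2. Retain all new missense, in-frame, nonsense, frameshift and canonical splice variants, wherever they lie in the gene.
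3. Rank genes by their role in the failing step or neighboring ones. Lean less on annotation if the arrest proves nonspecific.
4. Promote genes also hit in independent mutants, and do not penalize genes for having paralogs.
5. Take the best matches first. Split leftover places between falling supply, meaning conserved missense changes in essential genes, and rising demand, meaning truncations or damaging missense changes regardless of deletion viability.
6. Require rescue by the wild-type gene but not the mutant copy, and check for protein at 25 °C.
7. Delete the gene in the parent at 25 °C, then test growth at 25, 30 and 38 °C with and without the plasmid. A heat-sensitive deletion that is rescued demonstrates rising demand.

The derivation assumes a recessive allele and says nothing about which solution is more common.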